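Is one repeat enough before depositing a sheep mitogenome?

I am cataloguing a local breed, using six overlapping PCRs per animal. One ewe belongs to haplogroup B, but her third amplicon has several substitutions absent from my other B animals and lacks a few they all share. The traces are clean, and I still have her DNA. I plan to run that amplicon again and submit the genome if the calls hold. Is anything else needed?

Make new PCR products from her original DNA for both amplicon three and at least one amplicon that looks normal. Mitochondrial DNA does not recombine, so a block of disagreement suggests that two animals contributed to your assembly. The odd block is usually the foreign one, but it can also be the only part from your ewe. In that event your planned repeat would succeed, and you would deposit five amplicons from another sheep.

To choose the sites to read, list her differences from the reference, noting extra variants and absent B markers. Find a second lineage that explains them, searching your own flock too, and see whether the change coincides with the amplicon's ends.

Score the conflicts with each lineage, leaving out private variants. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Take the lower total. Investigate from 3, and strongly suspect a composite from 6. These cutoffs rest on limited human data, so see how trusted sheep genomes score. Low totals cannot exclude swaps involving short amplicons, close relatives or poorly described lineages.

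At the bench, leave the old products aside, since they would carry any swap forward. Sequence the new amplicon three completely, with its overlaps, and read distinguishing sites elsewhere, in all five others if DNA allows. Classify each result by itself.

- If three now matches a freshly confirmed B majority, replace that entire amplicon.
- If three holds and the majority changes, resequence the whole genome.
- If both hold and fit one lineage, accept the private variants.
- If two lineages remain, look into contamination or nuclear copies.

Before submitting, verify expected markers and agreement between raw reads in overlaps. Search the batch for a donor, including any nearly identical genome, and check whether it received her products in return.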